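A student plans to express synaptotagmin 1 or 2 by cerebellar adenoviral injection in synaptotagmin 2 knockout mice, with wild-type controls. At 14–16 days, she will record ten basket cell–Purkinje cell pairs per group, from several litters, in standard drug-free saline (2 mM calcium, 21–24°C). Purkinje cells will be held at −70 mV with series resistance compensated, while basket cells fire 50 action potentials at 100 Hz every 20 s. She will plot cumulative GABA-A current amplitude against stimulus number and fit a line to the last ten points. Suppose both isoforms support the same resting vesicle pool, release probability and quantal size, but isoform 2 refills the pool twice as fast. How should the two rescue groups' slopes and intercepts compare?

The isoform 2 slope should be roughly twice as steep, with similar intercepts. Late in the train, the pool is largely depleted and release is limited by refilling, which sets the slope. The intercept estimates resting pool size times quantal size, which the groups share, although faster refilling can lower this estimate slightly.

Receptor saturation or desensitization could make currents underreport release. However, saturation matters most in the large early responses, where both groups release alike. By the last ten stimuli, each site releases only occasionally, leaving little scope for a difference in desensitization large enough to hide doubled refilling. The faster isoform should therefore show itself mainly in the slope.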